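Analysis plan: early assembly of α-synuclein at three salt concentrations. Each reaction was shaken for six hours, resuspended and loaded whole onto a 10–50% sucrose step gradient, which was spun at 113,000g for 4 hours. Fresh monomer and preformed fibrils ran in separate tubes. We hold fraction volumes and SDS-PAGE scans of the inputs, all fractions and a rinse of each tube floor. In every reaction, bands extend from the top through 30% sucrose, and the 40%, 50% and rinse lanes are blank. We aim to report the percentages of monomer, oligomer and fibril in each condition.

Dense synuclein oligomers can sediment into the same 40–50% sucrose layers as fibrils, so protein found there cannot be classified by its position. When those layers are occupied, fibrils must first be pelleted in sucrose-free buffer at 100,000g for 30 minutes and quantified, after which the supernatant is run on the gradient. Our reactions were loaded whole and left nothing in the dense layers or on the tube floor. There is no ambiguous material to divide, and we will analyze the existing gradients directly.

1. We will subtract background from each band, using exposures within the linear range of the stain.
2. We will convert each intensity to an amount by correcting for dilution, volume loaded on the gel and fraction volume. Otherwise, larger fractions would be undercounted.
3. We will sum these amounts, compare the total with the input and report the recovery. This needs its own check, because the final percentages add to 100 however much protein is lost.
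4. We will define the monomer zone from the fresh monomer tube, expecting it at 10% sucrose or less. We will also confirm that the preformed fibrils reached the bottom, which shows where any fibrils in the reactions would have appeared.
5. We will calculate m, the amount in the monomer zone divided by the total recovered. Monomer percentage will be 100 × m, and oligomer percentage will be 100 × (1 − m).
6. We will report fibrils as not detected, state the detection limit of the stain and compare oligomer percentages across the three salt concentrations.

The report will describe these classes as operational, since small oligomers, or those that dissociate during the run, may be counted as monomer. No further centrifugation is planned for these samples.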